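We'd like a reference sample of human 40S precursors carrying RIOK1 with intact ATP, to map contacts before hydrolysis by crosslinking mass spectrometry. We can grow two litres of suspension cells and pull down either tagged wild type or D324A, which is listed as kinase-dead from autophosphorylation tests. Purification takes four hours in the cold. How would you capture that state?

Your sample's identity would depend on a reaction never happening, and a small disabling change rarely guarantees that. Residual function matters whenever a little is enough. A point mutation intended to make an antigen-presenting protein invisible can still activate T cells, probably because they respond even to impaired ligands.

For you, a single reaction at any time in the cell or during purification spoils that complex. Trusting the mutant could mean publishing contacts formed after hydrolysis as those that precede it.

In fact, D324A is found on already matured 40S subunits, with density that fits ADP plus a phospho-aspartate. Its defect is probably product release, so finding no free phosphate would offer no reassurance.

Enrich uncleaved particles by RPS26 depletion, and pilot loading with non-hydrolysable AMP-PNP at 1 mM, treating it as an approximation to ATP. Because the analogue itself stimulates rRNA cleavage, check the precursor fraction at the moment of crosslinking. Before calling any D324A sample ATP-bound, denature a portion and determine whether it holds ATP or ADP.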